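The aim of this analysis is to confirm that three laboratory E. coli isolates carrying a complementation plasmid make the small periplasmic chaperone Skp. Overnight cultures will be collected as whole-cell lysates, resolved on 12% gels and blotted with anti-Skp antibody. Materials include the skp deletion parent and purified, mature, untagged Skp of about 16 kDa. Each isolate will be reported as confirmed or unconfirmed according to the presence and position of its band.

The isolates will enter the gel with all their cellular contents, whereas the purified Skp has none. That difference alone can make a small protein run high, so agreement with pure Skp will not be our acceptance criterion. We will judge position against Skp spiked into deletion lysate, beginning with the initial blot.

All cultures will share growth conditions, and all lysate lanes will receive the same cell equivalents. The spike will precede sample buffer and approximate the isolates' signal. The loading order will be pure Skp, spiked deletion lysate, the three isolates and untreated deletion lysate.

An isolate counts as confirmed when its band is level with the spike and missing from the untreated control, even if both bands lie somewhat above pure Skp. Repeat runs will define how close counts as level. For uncertain calls, we will spike the isolate's own lysate and look for one reinforced band, treating a lasting doublet as a possible protein difference.

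Support for lysate slowing is limited to CfaB in a single gel system. We will therefore report the separation between pure and spiked Skp, including a finding of no separation.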